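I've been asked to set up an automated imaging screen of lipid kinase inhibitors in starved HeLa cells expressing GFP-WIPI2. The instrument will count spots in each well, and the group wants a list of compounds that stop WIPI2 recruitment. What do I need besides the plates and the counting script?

I need to fractionate identically treated cells for each hit, blotting WIPI2 in lysate, supernatant and membrane pellet. In starved Arabidopsis roots, phenylarsine oxide makes tagged early autophagy proteins look cytosolic although some of each still pellets with membranes. My cells might do likewise. I'll also blot separately for lipidation of LC3, a mammalian ATG8.

Hits that lower both spots and pellet signal, with total WIPI2 steady, I'll list as impairing recruitment or retention. Where those readouts conflict, I'll hand over all three measurements and leave the mechanism column blank.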